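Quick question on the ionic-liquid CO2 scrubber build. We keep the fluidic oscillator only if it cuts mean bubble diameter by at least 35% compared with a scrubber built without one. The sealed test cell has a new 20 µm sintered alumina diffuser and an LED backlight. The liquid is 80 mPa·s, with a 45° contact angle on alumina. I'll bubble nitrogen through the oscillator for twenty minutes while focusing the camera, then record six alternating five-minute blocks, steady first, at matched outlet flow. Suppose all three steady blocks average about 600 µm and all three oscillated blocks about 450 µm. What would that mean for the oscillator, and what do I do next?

Going from 600 to 450 µm is a 25% reduction, and passing against that baseline would require 390 µm. But your rule concerns a scrubber built without an oscillator, so we need to follow the gas through the diffuser to see whether the steady blocks represent one.

The new alumina starts by soaking up liquid, because a 45° contact angle means it wets readily. Nitrogen must push that liquid out before a pore can bubble. Steady flow opens the easiest paths and leaves the rest flooded. During your twenty minutes of focusing, however, the oscillator's pressure peaks may open additional pores. Keeping a path open takes less pressure than clearing it, so these could keep working after you switch to steady flow. Each would then carry less gas, which in a viscous liquid tends to make smaller bubbles.

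Your first steady block therefore already follows oscillation. Would the extra pores refill within five minutes? Idle ones could, even at 80 mPa·s, but those still carrying gas need not. Three matching steady blocks argue against drift, yet would also appear if the benefit persisted throughout. A never-oscillated baseline of about 692 µm would be enough to reverse your verdict.

After the bubbles detach, there is less to worry about. Matching outlet flow accounts for any gas vented by the oscillator, a shared camera scale error cancels in the ratio, and appreciable warming from the LED should show up as a trend across blocks.

Don't reject the oscillator yet. You would have shown a 25% reduction on an already oscillated diffuser, and carryover is a plausible but unproven risk. Next, fit a fresh, matching diffuser, focus for twenty minutes on steady gas, and record all steady blocks before any oscillation. Then oscillate for twenty minutes and record at the same outlet flow. Keep the oscillator only if that reduction reaches 35%.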